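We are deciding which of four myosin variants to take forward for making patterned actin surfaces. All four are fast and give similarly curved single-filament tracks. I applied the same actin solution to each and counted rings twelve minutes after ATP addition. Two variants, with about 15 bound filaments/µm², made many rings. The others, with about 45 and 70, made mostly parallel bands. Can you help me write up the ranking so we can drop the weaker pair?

Ranking these counts could discard two good motors, because variant and filament density change together. At 45–70 filaments/µm², even a capable myosin makes rings late and sparsely, probably because crowding preserves flow-aligned bands. Reduce the actin separately for those two until each surface holds about 15 filaments/µm² after washing, calculated as labelled count ÷ (area × labelled fraction). Film for twenty minutes from ATP addition and rank by rings persisting beyond ten. Each variant's optimum is uncertain, so try neighbouring densities before rejecting any.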